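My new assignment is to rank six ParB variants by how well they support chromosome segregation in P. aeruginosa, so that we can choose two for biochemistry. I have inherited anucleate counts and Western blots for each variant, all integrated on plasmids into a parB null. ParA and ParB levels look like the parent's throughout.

Ordinarily I would check expression and rank the counts, but even a wild-type parB integrant can remain defective in segregation and motility with normal-looking ParA and ParB. I could be ranking artifacts of the constructs. That evidence is thin, so I will include a wild-type integrant as a check. First I will restore the native locus through a sacB-selected second crossover, verifying loss of vector, duplication and null allele by PCR and sequencing. If that strain recovers, I will install each variant the same way and recount under matched conditions.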